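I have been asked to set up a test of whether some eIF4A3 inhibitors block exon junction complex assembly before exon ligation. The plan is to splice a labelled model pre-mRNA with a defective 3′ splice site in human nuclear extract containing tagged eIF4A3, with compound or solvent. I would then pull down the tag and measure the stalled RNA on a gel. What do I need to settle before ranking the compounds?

The natural first try is a gentle pulldown, ranking compounds by how much the band fades. But under gentle conditions eIF4A3 also recovers stalled RNA with no deposition site, most likely by way of other spliceosomal proteins. A compound could block deposition and still leave me a band.

I need 1% Empigen BB in the binding step and all washes. It removes that signal, while the deposited eIF4A3–MAGOH–Y14 core holds on. UV crosslinking adds little, so I will skip it. The bait must be there during splicing.

I will include tag-only extract and a version with a 15-nucleotide first exon, too short for a complex that sits 20–24 nucleotides upstream of the junction. That version should drop to background in Empigen.

A compound might also slow first-step splicing, so raw bands won't do. I will run each whole pulldown beside 12% of its input and calculate, for the stalled RNA, (pulldown − tag-only background) ÷ input signal × 0.12. I will rank the compounds on that recovery in Empigen, then repeat the hits in both buffers.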